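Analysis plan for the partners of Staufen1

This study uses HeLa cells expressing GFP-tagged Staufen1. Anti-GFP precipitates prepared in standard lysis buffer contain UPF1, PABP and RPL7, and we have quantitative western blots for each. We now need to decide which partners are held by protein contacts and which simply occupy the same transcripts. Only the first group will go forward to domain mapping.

The natural first experiment is to add RNase A to the usual lysate and map whichever partners remain. That could send us after binding domains that do not exist. Some mRNA-protein particles resist 100 µg/mL RNase A at 150 mM NaCl, apparently because their RNA is buried until salt loosens them. We will therefore interpret resistance only after digesting at higher salt.

1. We will prepare and pre-clear lysate in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors.
2. Three pairs of 900 µL aliquots will receive 3, 63 or 93 µL of 5 M NaCl per tube, giving 150, 450 and 600 mM in a final 1 mL.
3. One member of each pair will receive RNase A to 100 µg/mL. The other will receive buffer and reveal what salt does alone.
4. All tubes will incubate for 30 minutes at 25 °C. These conditions are provisional, and we will adjust them by measuring residual RNA, since enzyme activity varies with salt.
5. We will immunoprecipitate, wash identically and blot for Staufen1 and each partner.
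6. In four independent experiments, we will calculate retention within each pair as (partner/Staufen1 with RNase) ÷ (partner/Staufen1 without RNase).

Each decision will rest mainly on the highest salt concentration at which the undigested sample keeps the partner. Release at all concentrations will be scored as an accessible RNA bridge, and release only at high salt as a protected one. Partners lost to salt alone will be retested at an intermediate concentration and left unclassified if that fails.

Partners retained throughout will advance to mapping, with greater confidence if another protein was released in the same tube. PABP must also survive RNase I, because RNase A digests poly(A) poorly. Advancement will not imply proven direct contact.

How often particles are protected is unknown, so we make no prediction for Staufen1.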